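Does carrying a marker make something what we say it is? Listeria strains of different serotypes can give identical bands in the standard typing PCR, because marker genes come and go while surface antigens stay. One serotype is therefore overcounted until another method checks the assignments.

Likewise, collecting every brain cell event that stains for the astrocyte marker ACSA-2 brings in neuronal and vascular RNA, possibly on material with astrocyte membrane attached. Keeping only bright events cleans the sample. Both methods give the intended group credit for outsiders.

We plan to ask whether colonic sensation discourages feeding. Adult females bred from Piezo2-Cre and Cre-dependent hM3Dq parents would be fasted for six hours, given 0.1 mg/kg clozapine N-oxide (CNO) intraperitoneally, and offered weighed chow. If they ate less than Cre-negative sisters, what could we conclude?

We could conclude nothing about the colon. Piezo2, like the bands or the stain, takes in outsiders, here probably including lung afferents. These females breathe with difficulty above roughly 0.01 mg/kg, so respiratory distress could pass for a gut signal suppressing appetite.

Lowering the dose might seem equivalent to tightening the sorting gate, but it has revealed no safe, effective range. Intrathecal CNO also causes dyspnea, and the 1–3 mg/kg that males tolerate kills females. We need a second criterion, namely where the axon ends.

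1. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of Piezo2-Cre mice lacking the receptor allele.
2. Wait two months before giving 2 mg/kg CNO, and monitor breathing.
3. Confirm mCherry in T13–L2 and L6 ganglia, but not L4.
4. Test colonic sensitivity too, using males as positive controls, since females may show no increase.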